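A settling test is meant to show whether Campylobacter cells have sound flagella, which help them clump and sink. Yet a partly defective mutant can settle normally in saline. A trace of detergent reveals the defect, possibly by weakening adhesion. Under generous conditions, a test may give its full response despite a substantial loss.

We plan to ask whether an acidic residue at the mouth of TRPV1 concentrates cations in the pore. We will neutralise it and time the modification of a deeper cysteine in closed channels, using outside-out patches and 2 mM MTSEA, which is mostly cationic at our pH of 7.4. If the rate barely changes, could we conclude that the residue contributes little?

This comparison also uses one generous condition, where the response may have stopped following its input. Abundant reagent corresponds to the saline, and modification rate to settling. If reagent is in surplus, the mutant could attract far less of it and still react almost on time, so we would dismiss a residue that matters.

Millimolar MTSEA can nearly saturate modification. At one TRPV1 site, tenfold less charged reagent means only about twofold slowing, apparently because the cysteine must wait for a slow conformational change. Raising pH to make more reactive thiolate need not hasten it either. Test both channels at 2 and 0.1 mM, repeating both doses at any other pH used. Fit the time constant against inverse charged concentration as τ = τmin(1 + K/C), leaving the intercept free. Then compare K, the concentration giving half the maximal rate, which should rise in the mutant if the residue attracts reagent.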